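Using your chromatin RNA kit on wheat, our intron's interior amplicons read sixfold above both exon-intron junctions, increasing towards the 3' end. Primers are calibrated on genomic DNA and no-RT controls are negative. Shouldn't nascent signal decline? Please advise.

The likeliest explanation is that you are detecting excised intron alongside nascent RNA. Purely nascent signal should generally decline towards an intron's 3' end, but chromatin preparations can also retain lariats and their processing products. These contain your interior amplicons and lack both exon-intron junctions. Slow trimming from the 5' end after debranching, or protection near the branch point, could produce the rise.

The next possibility is a separate RNA from within the intron, such as a snoRNA or a transposon transcript. In wheat, the interior primers may also amplify homoeologues or expressed repeats elsewhere. Genomic DNA calibration corrects for efficiency and copy number, but cannot tell you which copy is expressed. Finally, if your RT contains oligo(dT), priming at an internal A-rich tract can inflate the signal just upstream. Random hexamers alone will fix that.

Start by checking the primers against all three subgenomes and the repeat annotation, and sequence the cDNA products. An unusually early genomic DNA Cq is a useful warning of multiple copies. Redesign any suspect pairs in unique sequence, then tile a few more across the intron. A narrow peak suggests a small stable RNA, whereas broad elevation confined to the intron favours excised material. Tile total RNA from the same harvest too. It contains all the excised intron, so slow trimming should give at least as strong a rise there. Strand-specific RT will reveal antisense transcription.

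To test for a lariat, compare RNase R and mock-treated RNA, using a linear mRNA as the digestion control. Because structured RNA can also survive, confirm with outward-facing primers and sequence across the branch junction. A negative result leaves linear intron fragments possible, and a northern blot with middle and 3' probes is then the best way to see what is there.

For measuring transcription, use the exon-intron junction amplicons, ideally backed up by a second intron in the same gene. If those agree across your conditions, and spliced mRNA is depleted relative to total RNA, you can keep using your existing preparations. Faster splicing also lowers junction signal, and excised intron can hide the change in slope that would reveal it. To separate splicing from initiation, fit the steady-state total and chromatin profiles together, allowing a fraction of excised intron to stay on chromatin and constraining elongation speed independently.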